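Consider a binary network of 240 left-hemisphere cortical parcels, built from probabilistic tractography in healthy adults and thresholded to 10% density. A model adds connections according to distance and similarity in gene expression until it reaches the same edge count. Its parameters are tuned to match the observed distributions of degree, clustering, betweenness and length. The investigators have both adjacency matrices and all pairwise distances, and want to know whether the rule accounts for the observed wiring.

Count correct edges separately by length before interpreting the fit. With empirical edges E and generated edges G in a given band, calculate

recovery = |E ∩ G| / |E|

false fraction = 1 − |E ∩ G| / |G|,

using boundaries near 30 and 90 mm. The need for this follows from cortical geometry.

Connection probability falls with distance, so nearby parcels tend to share neighbours and form triangles. The fitting score is

max(KS) = maximum over k and x of |F(k, x) − H(k, x)|,

where F and H are the empirical and generated cumulative distributions of property k. Parcel identities appear nowhere in it.

Now move an edge while preserving its length. The length distribution stays put. A short move is likely to break triangles, shifting clustering and raising the score. A long move disturbs clustering less but does more to change which parcels are hubs, which unlabelled distributions can conceal. Thus a low score chiefly certifies local structure. Hub placement needs its own measure, the rank correlation of parcel degrees.

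Four checks follow.

1. The imbalance has been established on only one binary cortical network, so measure yours. Progressively replace edges with absent, similarly long ones, each once, going shortest-first, longest-first and randomly. Average the four KS components and degree correlation over about 30 runs.
2. Gene expression is spatially smooth, and smoothness alone may produce a good fit. Fit both a distance-only baseline and one using smoothed random maps before crediting genes.
3. Real brains differ, so obtain the target from pairs of individuals at identical parcellation and density. Require their range on both score and degree correlation.
4. Recovering long edges requires distinguishing equally distant pairs. Within 10 mm windows, compare the connection rate of the rule's top quartile with window density. If they are about equal at long range, revise the rule, because reselecting its outputs is unlikely to recover the hubs.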